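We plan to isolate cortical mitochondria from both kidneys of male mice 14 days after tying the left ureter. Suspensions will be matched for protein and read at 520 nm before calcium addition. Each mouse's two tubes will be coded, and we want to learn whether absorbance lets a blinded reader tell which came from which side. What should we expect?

You are judging one organ against another in the same injured animal, and such comparisons erase whatever change the two share. That does happen here. Mitochondria from the untied kidney can be substantially impaired by day 14, so anyone estimating the total effect of obstruction needs sham-operated mice.

However, the error arises only when the untied side is taken to represent health. Your reader just has to tell two tubes apart, and the gap that remains between them is exactly what you want to measure.

Expect the obstructed side to tend lower, perhaps by a quarter, though the evidence is thin and scatter may prevent reliable identification. Run the paired design as planned, and report the mean difference within mice and the proportion of pairs correctly assigned, each with a confidence interval.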